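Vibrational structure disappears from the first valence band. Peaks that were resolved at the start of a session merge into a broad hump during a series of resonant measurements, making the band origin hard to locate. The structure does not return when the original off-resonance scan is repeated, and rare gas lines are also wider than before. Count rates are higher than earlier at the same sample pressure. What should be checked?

Check the pass energy, analyser entrance slit and monochromator exit slit first. Broader rare gas lines with more counts suggest that a setting was increased for the resonant scans and never restored. Compare early and late file headers, including lens mode, and verify the actual slit positions, since reloading a scan may not reset them.

To separate the causes, measure a rare gas photoline and a normal Auger line, whose width is independent of photon bandwidth. If only the photoline is too broad, look at the beamline. If both are, look at the analyser.

If the settings match, reduce the flux without moving the slits. Narrowing would indicate space charge. Otherwise, compare single sweeps for drift and retune the lens and cell voltages. Confirm the original linewidth before resuming.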